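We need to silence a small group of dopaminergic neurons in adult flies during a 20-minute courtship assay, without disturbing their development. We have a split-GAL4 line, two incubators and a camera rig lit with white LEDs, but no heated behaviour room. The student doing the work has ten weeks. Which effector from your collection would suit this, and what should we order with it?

I'd use UAS-GtACR1, a light-gated anion channel. It silences neurons within about a second at room temperature, reverses quickly and needs only one cross. The catch is that your white LEDs will activate it, so film under infrared.

Along with the stock, order:

- All-trans-retinal. Feed it to adults at about 0.5 mM for three days in foil-wrapped vials.
- Green LEDs (about 525 nm) with a dimmable driver. Borrow a power meter, start near 20 µW/mm² at the arena floor and use the lowest effective intensity.
- An 850 nm backlight and an infrared-pass filter. Check that the camera has no infrared-blocking filter.
- An empty split-GAL4 line for the effector control, and UAS-mCD8::GFP to confirm your expression pattern.

Rear the crosses in darkness at 25°C without added retinal. Assuming you're testing males, isolate them at eclosion, load them by aspiration under dim red light at four to seven days old, and aim for 25 to 30 pairs per group. Run experimental, driver-only and effector control flies with and without green light. The illuminated controls matter most, because light itself helps males track females.

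Allow three weeks for delivery and expansion, three for the cross and pilot, and four for experiments and analysis, setting fresh crosses weekly. In the pilot, check that flies walk normally and the arena stays cool for the full 20 minutes. Crossing GtACR1 to a motor neuron driver such as OK371-GAL4 gives a handy positive control, since those flies should collapse under green light.

If you can't change the lighting, use UAS-shibire-ts. Rear at 18 to 20°C, put the rig inside the second incubator at 31 to 32°C and prewarm flies for 15 minutes, including controls, because heat alters courtship. Order it now as a backup. Avoid Kir2.1 with GAL80ts, since GAL80 doesn't repress the p65 or VP16 activation domains in most split lines.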